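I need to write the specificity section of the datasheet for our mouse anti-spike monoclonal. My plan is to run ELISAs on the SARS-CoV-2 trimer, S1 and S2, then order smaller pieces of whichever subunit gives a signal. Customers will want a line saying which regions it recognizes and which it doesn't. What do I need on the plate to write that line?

I should include the N-terminal domain (NTD) and receptor-binding domain from the start, at the same molarity as the subunits and trimer. An antibody can bind NTD and trimer yet miss S1, although S1 contains NTD. That is known from just one pair of commercial fragments, so my own wells must show whether it applies here. A blank S1 well only lets me write "does not bind this S1 preparation." I'll list results by construct, and name a domain as the epitope only once knockouts and competition on the trimer agree.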